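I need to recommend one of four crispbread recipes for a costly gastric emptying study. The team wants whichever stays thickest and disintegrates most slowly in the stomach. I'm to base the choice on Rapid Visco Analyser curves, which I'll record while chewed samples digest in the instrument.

A rushed ranking could pick a recipe from poorly mixed digests, because the paddle drags chewed cereal around the smooth cup. Passing reports don't tell me how much that shifts readings.

I'll halt a pilot of each recipe early. If a lump rides the paddle in any, all four get a cup with three evenly spaced vertical plastic baffles (1 × 1 × 50 mm, about 1 mm clearance), and I'll recheck mixing.

Spikes there might be fragments catching, so prolonged spiking only hints at slow disintegration. I'll base my recommendation on comparative final viscosity.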